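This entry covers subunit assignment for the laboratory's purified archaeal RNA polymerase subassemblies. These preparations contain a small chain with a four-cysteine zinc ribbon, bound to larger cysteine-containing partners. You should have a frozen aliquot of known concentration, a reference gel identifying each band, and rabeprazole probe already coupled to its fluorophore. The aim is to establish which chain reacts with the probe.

1. Thaw on ice and adjust to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5. Exclude reductants, which cleave the adduct, and chelators, which compete for zinc.
2. **Before labelling**, incubate 10 µL with 10 µL of fresh 40 mM N-ethylmaleimide (NEM) for 10 minutes at room temperature. Uncapped thiols can shuffle the disulfide-linked probe between chains, and blocking afterwards comes too late.
3. **Keep the NEM in** and add 10 µL of 3 µM probe for 2.5 minutes. Zinc-bound cysteines largely withstand NEM yet accept the probe.
4. Add non-reducing loading buffer at once and run the gel, because delay permits further exchange.
5. Include a sample treated with 2.5 mM EDTA and 1% SDS, which should be blank. EDTA by itself does little.
6. For each new subassembly, test 0, 1, 10 and 50 mM NEM, since the benefit is not widely established. Use the minimum giving a tight, selective band. Some sites are lost to alkylation, so do not calculate occupancy, and avoid pretreating easily alkylated ribbons.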